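A healthy repair score in mutant yeast is easily mistaken for healthy DNA repair. The score divides colonies from a cut plasmid by colonies from an intact one. In cells lacking enough nuclear Pif1, a DNA-unwinding enzyme, the intact control can itself fail, probably because of its telomere repeats. Any shortfall there flatters the score.

A control can thus be designed to escape an effect and still feel it by an unforeseen route.

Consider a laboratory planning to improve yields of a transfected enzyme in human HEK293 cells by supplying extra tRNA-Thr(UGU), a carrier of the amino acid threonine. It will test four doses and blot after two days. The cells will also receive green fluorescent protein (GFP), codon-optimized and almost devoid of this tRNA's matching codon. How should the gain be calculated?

Here too, the obvious control is exempt only on paper, and any response it makes will distort the quotient. GFP stands where the intact plasmid did, except that it would rise, making a useful gain look negligible.

In these cells it does rise, possibly because the tRNA reads additional threonine codons. Yeast workers can remove the suspect repeats, but removing the suspect codon is no guarantee of neutrality. The laboratory should measure enzyme per total protein, relative to cells without added tRNA, and average independent transfections. GFP should be analyzed the same way and reported alongside as an outcome.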